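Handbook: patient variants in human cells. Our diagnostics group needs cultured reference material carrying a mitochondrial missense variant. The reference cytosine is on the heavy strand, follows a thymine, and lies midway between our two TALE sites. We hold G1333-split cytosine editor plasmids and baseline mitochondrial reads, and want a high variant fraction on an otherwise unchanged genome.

Variant reads arise where the reassembled deaminase reaches a cytosine, and its orientation influences which strand it reaches.

1. Give G1333-C to the light-strand TALE, opposite the target, and G1333-N to the heavy-strand TALE. Reversing them risks weak editing.

2. Sequence the reciprocal arrangement alongside, because this rule comes from mouse cells.

3. If genome-wide editing exceeds baseline, add a 3′ hammerhead ribozyme, link the monomers with T2A, or do both. Lower expression can return stray editing to about background.

4. Remeasure the variant fraction, since it may also drop.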